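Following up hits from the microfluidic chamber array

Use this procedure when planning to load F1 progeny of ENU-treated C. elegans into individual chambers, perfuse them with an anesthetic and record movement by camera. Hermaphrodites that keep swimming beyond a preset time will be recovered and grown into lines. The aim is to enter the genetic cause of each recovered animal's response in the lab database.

1. Record the animal's sex, the dose and the movement threshold. Later tests must reproduce the conditions under which it was chosen.

2. Freeze its first descendants and sequence them without backcrossing. The chip selects heterozygous animals, just as an F1 plate screen does. In C. elegans, two recessive mutations can give a phenotype when both are heterozygous, and a line can keep one while losing the other. Such loss is inferred from a single iodide-selected isolate with linked mutations, so allow for it here as an open possibility.

3. Retain heterozygous variants, including those in true-breeding lines. A partner that is lethal when homozygous will never pass a homozygous filter, and it becomes rarer during unbalanced propagation.

4. Engineer the leading allele into wild type by CRISPR, and run heterozygotes, homozygotes and wild-type controls on the chip. This is the decisive step. Rescuing an established line explains animals with two mutant copies, whereas the recovered animal had one. A response confined to homozygotes exposes a recessive allele, though it does not name the partner.

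5. When one copy is insufficient, map the trait using early material. Knock down each candidate in the interval by RNAi in wild type and measure swimming under anesthetic. This narrows the variant list to genes affecting the selected response.

6. Run double heterozygotes beside both single heterozygotes, maintaining lethal alleles over a balancer so that they are not lost. A response in the double alone establishes the interaction.

7. For an inherited line, begin with a cross to wild type and run verified heterozygous hermaphrodites at the original settings. If none respond, search the oldest frozen stock for a partner. If any respond, use step 4, because the cross may have transmitted a partner along with the leading allele.

8. Complete the database entry from the rebuilt genotypes. Enter one gene when its heterozygote reproduces the recovered animal's response, and enter both genes when it takes the double heterozygote.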